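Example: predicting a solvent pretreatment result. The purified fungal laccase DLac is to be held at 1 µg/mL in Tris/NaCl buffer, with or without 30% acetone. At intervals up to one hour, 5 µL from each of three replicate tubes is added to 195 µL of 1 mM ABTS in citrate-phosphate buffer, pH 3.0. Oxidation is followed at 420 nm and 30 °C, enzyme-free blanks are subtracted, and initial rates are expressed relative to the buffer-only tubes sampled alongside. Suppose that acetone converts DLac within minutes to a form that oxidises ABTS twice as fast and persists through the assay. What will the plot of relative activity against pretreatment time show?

Let's write the plotted quantity as a fraction, with the acetone rate on top and the buffer-only rate underneath. Our supposition doubles the activity per molecule on top. To get a flat line at two, we also need both tubes to keep delivering equal amounts of enzyme.

First we check carry-over. The fortyfold dilution leaves 0.75% acetone, which is unlikely to shift the rate much, and inhibitory chloride is diluted equally in both arms.

Now we look at the hour in the tube. At 1 µg/mL with no carrier protein, a 0.5 mL sample holds just 0.5 µg of enzyme against roughly 3 cm² of wall. Ordinary plastic can bind roughly 0.1 µg per cm², so the wall could take a substantial share. A glycosylated laccase may stick less, but even a 20% loss from the control turns a ratio of two into 2.5, and a 50% loss turns it into four. Sampling alongside cancels this only if both arms lose equally. That is doubtful, because 30% acetone weakens the hydrophobic interactions that drive adsorption.

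So we expect a rise to about 200% within minutes, most likely followed by further upward drift as the control loses active enzyme, slowing as the surfaces fill. The size of that drift needs measuring, and it would not mean further activation. We should plot each arm's absolute rate against its starting value and repeat in low-binding tubes with a compatible carrier or trace detergent. With a stable control, we should recover the plateau at 200%.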